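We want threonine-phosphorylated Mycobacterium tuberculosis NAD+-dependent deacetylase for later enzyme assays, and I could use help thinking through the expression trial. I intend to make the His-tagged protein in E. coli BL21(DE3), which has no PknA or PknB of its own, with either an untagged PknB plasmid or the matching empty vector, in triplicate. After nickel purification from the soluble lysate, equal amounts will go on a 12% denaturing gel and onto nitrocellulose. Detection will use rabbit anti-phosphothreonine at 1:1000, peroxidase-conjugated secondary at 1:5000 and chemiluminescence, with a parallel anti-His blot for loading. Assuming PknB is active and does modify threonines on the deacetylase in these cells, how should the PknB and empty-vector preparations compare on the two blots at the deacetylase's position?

Anti-phosphothreonine antibodies can bind weakly to abundant unmodified protein, and E. coli has a little threonine kinase activity of its own. Both backgrounds should be low, though, and your empty-vector preparation shares them, with the same protein, host and loading. Neither would explain extra signal with PknB.

Expect a clear phosphothreonine band at the deacetylase's position in all three PknB preparations, and little or none with empty vector. The anti-His blot should show similar bands in both sets, possibly with a slight upward shift after phosphorylation. A higher phosphothreonine-to-His ratio demonstrates PknB-dependent threonine phosphorylation, and those are the preparations to take forward, with the empty-vector protein as your assay reference.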